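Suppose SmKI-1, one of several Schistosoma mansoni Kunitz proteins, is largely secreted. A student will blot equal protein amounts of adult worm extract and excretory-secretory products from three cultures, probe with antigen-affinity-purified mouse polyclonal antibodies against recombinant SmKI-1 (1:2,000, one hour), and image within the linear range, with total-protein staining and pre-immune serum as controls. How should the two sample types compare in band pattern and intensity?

Equal protein loading means I am comparing the share of each sample that is SmKI-1. Worm extract is dominated by muscle, structural and metabolic proteins, while the excretory-secretory material is a much smaller pool. If, as a rough illustration, worms release 1–5% of their total protein during culture but at least half their SmKI-1, the released material would be enriched some twentyfold or more. Gut contents and leakage would reduce that, but would have to swell the released protein enormously to erase it. I am assuming the usual serum-free collection medium.

Could other Kunitz proteins supply the signal? Affinity purification retains antibodies against shared epitopes, and pre-immune serum cannot exclude these. However, the family mainly conserves its cysteines and structural core, while the exposed sequences that antibodies tend to recognise vary considerably. A relative recognised, say, a tenth to a hundredth as well would need to be ten to a hundred times as abundant to match the signal, and would also have to migrate at the same position to be mistaken for SmKI-1. A faint extra band is plausible, but a false dominant band seems unlikely. Imaging in the linear range also keeps detector saturation from flattening the difference.

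I expect a main band at the size of mature SmKI-1, roughly 15 kDa, that is clearly stronger in the excretory-secretory products from all three cultures. The extract should give a weaker band at about the same position, possibly near the detection limit, because the signal peptide is removed during synthesis and even protein awaiting release has already lost it. Pre-immune serum should show no corresponding band. The total-protein patterns will differ between sample types, and the intensity ratio will indicate enrichment per microgram of protein rather than the percentage secreted.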